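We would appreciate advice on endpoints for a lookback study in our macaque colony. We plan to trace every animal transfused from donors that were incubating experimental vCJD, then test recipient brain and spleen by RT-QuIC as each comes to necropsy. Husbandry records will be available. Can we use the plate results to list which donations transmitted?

Negative wells cannot clear a donation. RT-QuIC and PMCA both miss infectious macaque tissue. Adding blots won't solve this, since they are negative in over half of neurologically sick animals given vCJD blood intravenously.

Build the lookback around signs and lesions. Search the records, and examine living recipients, for hand clumsiness and limb or tail weakness. Identify equally old macaques given uninfected macaque blood for comparison.

Even from apparently well animals, retain fixed and frozen spleen, brain with brainstem, and cervical, thoracic and lumbar cord with dorsal roots. Include cord in PrP immunohistochemistry, with positive and aged negative references, but expect most spinal cases to be unstained. A blinded pathologist should therefore map vacuolation and spongiform change, and look especially for bilateral necrosis-like lesions in lower cervical cord and brainstem.

Where signs or lesions lack abnormal PrP, exclude other causes and bioassay some cases, assessing those recipients equally thoroughly. Present rates with and without spinal-only, symptom-free and suspected cases, and list any donation linked to unexplained disease as a suspected transmission.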